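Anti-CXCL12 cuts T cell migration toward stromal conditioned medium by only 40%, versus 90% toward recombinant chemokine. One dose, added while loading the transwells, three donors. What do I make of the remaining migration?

My best bet is that the stroma makes other attractants, but first rule out incomplete neutralization. The 90% block only carries over if the conditioned medium contains no more CXCL12 than your recombinant control. Also subtract migration toward matched unconditioned medium, with the same serum content, since background could account for much of the remainder.

There are three main possibilities:

- Other chemokines are contributing. Depending on the stroma and T cell activation state, candidates include CCL19, CCL21, CCL2, CCL5 and CXCL10.
- The antibody is insufficient or had too little time to bind. Measure CXCL12 by ELISA, and preincubate the medium for 30 to 60 minutes at 37°C with one, three and ten times your current dose.
- The medium increases random motility. Put it in both chambers to see how much migration persists without a gradient.

I'd run that titration and the no-gradient control in one experiment, alongside cells pretreated with AMD3100 to block CXCR4 (about 5 to 10 µM for 30 minutes, then kept in the assay) or pertussis toxin to block Gi signaling (100 to 200 ng/mL for two hours or overnight). Include isotype and vehicle controls, check viability, and use recombinant CXCL12 at the measured concentration to confirm that each inhibitor works.

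If more antibody or AMD3100 removes most of the remainder, you were underblocking CXCL12. If both plateau near 40% but pertussis toxin goes much further, another Gi-coupled attractant is likely. Run a chemokine panel on the medium and block the hits together with CXCL12, since redundancy can hide individual effects. Migration that survives pertussis toxin and needs no gradient points toward general motility.

Use one aliquoted batch of medium and calculate inhibition within each donor. It's also worth staining input and migrated cells for CD45RA, CCR7 and CXCR3, because enrichment of a subset can suggest which chemokine to chase.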